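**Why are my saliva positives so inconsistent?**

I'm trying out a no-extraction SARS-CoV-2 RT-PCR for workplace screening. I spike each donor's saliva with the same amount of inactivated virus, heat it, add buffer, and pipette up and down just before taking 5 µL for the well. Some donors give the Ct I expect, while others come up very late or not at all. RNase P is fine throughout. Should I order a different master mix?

**Best answer:** First, stop pipetting up and down before transfer. It resuspends particles that probably inhibit the reaction, raising Ct and causing false negatives. Mix when you add the buffer, leave the tubes upright for at least five minutes, and take only supernatant, without remixing between wells.

This hasn't helped in every lab, so compare your spiked salivas mixed and settled. Some may still lose viral signal with normal RNase P, so that control cannot rule out interference. For failed spikes or doubtful negatives, extract RNA or get a swab.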